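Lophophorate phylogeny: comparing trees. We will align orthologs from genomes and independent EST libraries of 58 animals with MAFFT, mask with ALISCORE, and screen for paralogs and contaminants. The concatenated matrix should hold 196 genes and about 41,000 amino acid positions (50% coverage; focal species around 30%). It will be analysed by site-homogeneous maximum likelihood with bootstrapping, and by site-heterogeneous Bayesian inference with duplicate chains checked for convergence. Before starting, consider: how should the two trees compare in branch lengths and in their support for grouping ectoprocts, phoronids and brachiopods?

The Bayesian tree should have longer branches, and any grouping of the three phyla that both methods recover will probably have a posterior probability higher than its bootstrap value. Agreement on that grouping is plausible but not assured.

Site-heterogeneous models recognise that most positions tolerate only a few amino acids, so they infer repeated substitutions that homogeneous models miss. The extra length should be greatest on deep or fast-evolving branches. These models also resist long-branch attraction better, so if the trees disagree over ectoprocts, the Bayesian placement deserves more weight, provided the chains converge. Posteriors generally run higher than bootstraps, so a larger number alone is not stronger evidence.

Could the empty half of the matrix pull the focal species together? That would require very few informative sites or strongly patterned gaps. Here, 30% coverage still gives roughly 12,000 positions per species, overlapping extensively with the genomes, and the libraries were sampled independently. Both methods treat gaps as unknowns, so shared absence is not scored as similarity. The gaps should mainly cost some precision.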